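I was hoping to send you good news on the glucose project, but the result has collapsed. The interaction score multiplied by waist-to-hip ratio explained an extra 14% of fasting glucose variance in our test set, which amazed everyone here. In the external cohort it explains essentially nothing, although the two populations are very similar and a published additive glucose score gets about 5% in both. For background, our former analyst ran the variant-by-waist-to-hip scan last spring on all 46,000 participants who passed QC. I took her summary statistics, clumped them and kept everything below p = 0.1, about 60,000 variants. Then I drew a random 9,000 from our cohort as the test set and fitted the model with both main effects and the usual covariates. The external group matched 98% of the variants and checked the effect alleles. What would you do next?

The 14% is almost certainly leakage. The scan used all 46,000 participants, so your 9,000 test participants helped choose and weight the variants. With 60,000 variants at p < 0.1, the score can memorise their noise. The additive score's performance and the allele checks argue against a problem in the external cohort.

I would tell colleagues to set that figure aside, then do the following:

- Confirm the overlap by comparing your test IDs with the scan's sample list.
- Rerun the scan without those 9,000 or their relatives, using genotype and waist-to-hip main effects and robust standard errors.
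- Redo clumping and choose the threshold within the remaining 37,000 or so, keeping about 5,000 out of the scan for tuning. Try a handful of thresholds from 5e-8 to 0.1.
- Freeze the score and test it once, measuring what the product adds beyond both main effects, the additive score and covariates. A collapse here confirms the diagnosis, and anything that survives can go for external replication.

Expect a real interaction to add well under 1%. The external result is already a valid test of your current score, so ask for its coefficient and confidence interval. If nothing survives, test the published additive score multiplied by waist-to-hip ratio. That needs no training and can use all 46,000, provided they weren't in its discovery GWAS.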